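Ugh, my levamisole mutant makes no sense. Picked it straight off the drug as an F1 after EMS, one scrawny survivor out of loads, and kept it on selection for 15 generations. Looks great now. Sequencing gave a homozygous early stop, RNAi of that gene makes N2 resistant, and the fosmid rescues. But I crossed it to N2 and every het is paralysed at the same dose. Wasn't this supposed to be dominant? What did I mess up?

You probably didn't mess up anything. You have a recessive loss-of-function mutant, like most levamisole-resistant strains, and the early stop, RNAi, rescue and cross all agree.

Picking an F1 favours dominant alleles but doesn't guarantee one. There are four plausible histories:

- Most likely, your scrawny founder was a het that scraped through. A quarter of its progeny were properly resistant homozygotes, and 15 generations of selection let them take over, which would explain why it looks great now.
- It was really a homozygous F2, which is possible if the F1s had time to lay before selection.
- It was also het for a recessive mutation in an interacting gene, and the pair gave resistance (nonallelic noncomplementation). Once your stop was homozygous, the partner could be lost, especially if homozygous lethal or sterile. How often this happens is unknown.
- It carried a different hit in each copy and one was later lost, though that is very rare.

To tell these apart, sequence the gene from any early freeze or lysate. A wild-type allele points to the first or third, and a second mutation to the fourth. Also compare staged hets, homozygotes and N2 on twofold dilutions down from your screening dose, scoring about 50 each, blind, over time. Use GFP-marked males to identify cross progeny. Hets that paralyse more slowly or recover better than N2 would support the first explanation. If they match N2, sequence the genome of any early sample, keeping heterozygous calls, and test candidate partners by RNAi, then as double hets against each single.

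Either way, backcross about four times, following the stop by genotyping, then freeze it and call it recessive at this dose. If you need a dominant allele, rescreen and outcross survivors straight away, keeping those whose cross progeny resist and freezing their early self progeny.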